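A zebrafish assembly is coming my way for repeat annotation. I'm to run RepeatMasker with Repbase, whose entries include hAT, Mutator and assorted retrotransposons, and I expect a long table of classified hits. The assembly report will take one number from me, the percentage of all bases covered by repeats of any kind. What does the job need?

Running the library as supplied and totalling the masked bases is the obvious approach, and here it is right. Trouble would arise if I reported Mutator copies, since the supposedly autonomous zebrafish entries don't match Mutator transposases. That claim would need a catalytic domain check for each family.

My single percentage makes no claim about superfamilies, and a repeat covers the same bases under any name. I'll keep every entry, merge overlapping intervals, divide their combined length by the assembly length, and report that fraction as a percentage.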